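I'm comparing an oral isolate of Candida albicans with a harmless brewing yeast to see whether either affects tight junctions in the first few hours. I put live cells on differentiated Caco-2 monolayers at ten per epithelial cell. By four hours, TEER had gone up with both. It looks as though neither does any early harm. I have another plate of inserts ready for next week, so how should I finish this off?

Spend that plate on a permeability assay, because early harm is still possible. Harmless and pathogenic yeasts both tend to elevate TEER for around six hours, and with C. albicans the junctions can be deteriorating meanwhile. Yeast collecting on the surface may be responsible, although that is unconfirmed and no correction factor is established.

Check the inserts by TEER before inoculating. Assign them to medium alone or to either yeast at 0.1 or 10 per cell, with 1 mg/mL Lucifer Yellow in every apical chamber. Measure basal fluorescence, F, at time zero and every hour for at least seven hours, exciting at 425 nm and detecting at 540 nm.

Your main result is 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Anything consistently above 100 means leakage. Do not stop at four hours, when too little dye may have crossed to show a difference.

In parallel, assay cell death, since leakage implicates junctions only if cells remain intact. Blot membrane-enriched extracts for ZO-1 and occludin at two, four and six hours. If dye and blots agree, believe them over TEER.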